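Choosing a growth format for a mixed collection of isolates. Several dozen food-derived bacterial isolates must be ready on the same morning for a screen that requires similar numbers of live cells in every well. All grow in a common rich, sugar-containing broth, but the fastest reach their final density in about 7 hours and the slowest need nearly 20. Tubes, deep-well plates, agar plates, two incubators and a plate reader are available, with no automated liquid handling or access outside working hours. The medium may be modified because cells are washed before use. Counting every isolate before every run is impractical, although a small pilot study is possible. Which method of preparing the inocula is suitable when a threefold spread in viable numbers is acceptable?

Grow all the isolates to stationary phase in deep-well plates, using a buffered, low-sugar version of the broth. In the rich medium, fast growers would spend over 12 hours in their own acid and could lose viability without losing turbidity. When sugar runs out before the pH falls far, they generally survive well while the slow ones catch up, and final yields tend to be more alike.

Start with about 0.2% glucose and 50 to 100 mM MOPS or phosphate near pH 7. Two days before the screen, inoculate precultures from a frozen master plate. The next morning, transfer them 1:100 into 1 mL per well with a multichannel pipette and grow for 22 to 24 hours, including blank wells to reveal cross-contamination. On the day, wash, resuspend in buffered saline and read the OD600. Apply one common dilution, adjusting only the outliers individually.

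In the pilot, use eight to twelve isolates spanning the growth rates and cell shapes, and measure OD, pH and viable counts after washing, on two separate days. Also count the fastest at about 8 hours. If their counts fall overnight and the pH is low, halve the sugar. If that isn't enough, try starting those isolates at pH 8 and 9, since the extra base offsets some of their acid. Not all will tolerate it, so choose by viable count at harvest. If slow isolates have not finished, give them a larger inoculum. Because cell size and chain formation change the counts per OD unit, it is worth spot-plating the whole collection once and assigning each isolate to one of two or three dilution groups. Routine runs then need only OD readings and a few spot checks.

Suspending fresh growth from agar to a set OD is the best fallback for isolates that grow or pellet poorly in the modified broth, although it takes more handling. If the screen requires actively growing cells, split the collection by speed and use the second incubator at a lower temperature to delay the fast group, accepting that growth temperature may affect the results.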